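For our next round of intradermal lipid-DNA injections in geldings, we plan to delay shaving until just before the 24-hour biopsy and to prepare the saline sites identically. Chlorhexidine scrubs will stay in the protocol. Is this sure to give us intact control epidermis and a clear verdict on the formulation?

No. Shaving and scrubbing together ulcerate horse epidermis microscopically, even without injection. The scrub may be the harmful step, so late shaving is an unproven remedy.

A saline score reflects preparation and injection, while a treated score reflects both of those and the formulation. It follows that only an excess implicates the formulation. Existing ulcers may obscure further injury, so a tie between ulcerated sites cannot demonstrate safety.

Keep your matched controls, and first read uninjected biopsies blind from two or three geldings. Adopt the new schedule if their epidermis stays intact.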